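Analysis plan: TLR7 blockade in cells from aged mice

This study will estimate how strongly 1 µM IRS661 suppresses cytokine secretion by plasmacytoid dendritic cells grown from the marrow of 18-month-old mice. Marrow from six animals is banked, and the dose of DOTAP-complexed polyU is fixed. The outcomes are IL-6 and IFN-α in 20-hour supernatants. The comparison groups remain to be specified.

Use an equimolar IRS661 scramble, matched in length, composition and phosphorothioate backbone, as the control. The customary "inactive" 15-mer can elicit both cytokines alone and amplify polyU-induced IL-6, inflating apparent suppression without noticeably altering polyU-induced IFN-α.

Because support for any replacement is slim, cross vehicle, scramble and IRS661 with medium, DOTAP alone and DOTAP-polyU. Assay both outcomes in all nine groups. Require baseline secretion from agonist-free scramble wells and a stimulated scramble-to-vehicle ratio near one. After subtracting the unstimulated vehicle baseline, report 1 − (IRS661 / reference), using vehicle and scramble in turn.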